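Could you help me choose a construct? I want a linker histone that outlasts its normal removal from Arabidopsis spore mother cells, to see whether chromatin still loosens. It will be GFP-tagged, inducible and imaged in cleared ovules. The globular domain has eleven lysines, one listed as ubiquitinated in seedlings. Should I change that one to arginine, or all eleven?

Sterility is the usual fear with stabilized variants, but inducible expression lets you propagate the lines uninduced.

Look instead at the assumption that a large alteration does everything its parts do. When changes are bundled, one can cancel another's effect, and the readout shows only the net result. Your ten extra substitutions might undo the persistence you need, perhaps by destabilizing the protein, although that explanation is unproven. You would have no tool, and might abandon the right domain.

In plant linker histone, a globular block mutant can disappear on schedule even though one of its substitutions alone makes the protein persist. So start with the single site, since ubiquitination in seedlings is a useful guide even for ovules. Compare its brightness with wild type before removal begins, then score the fraction of stage-matched cells retaining signal in several independent lines. If it fails, try other singles and small sets within the domain.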